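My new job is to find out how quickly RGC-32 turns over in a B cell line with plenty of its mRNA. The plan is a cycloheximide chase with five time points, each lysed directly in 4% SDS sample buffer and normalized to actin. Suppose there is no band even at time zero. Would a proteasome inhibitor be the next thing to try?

I would be trying to measure a change in something I couldn't yet see, without knowing how much of it my preparation recovers. If recovery holds a signal under the detection limit, the true amount can rise or fall while every sample reads blank. An inhibitor might raise RGC-32 and still leave an empty lane. I would then dismiss degradation and perhaps decide that the message is never translated, with no grounds for either.

Extraction has to be tested before turnover. For RGC-32 in B cells, 4% SDS doesn't guarantee recovery, and supplementing it with 300 mM NaCl can turn an apparent negative into a weak positive. Nobody has established why, although ionic binding is a candidate.

I'll make paired pellets from this line and a known expresser, lyse one of each pair with 300 mM NaCl and one without, and keep sonication, heating and cell equivalents the same. If a band appears reproducibly and falls on knockdown, I'll run both the chase and the inhibitor experiment in the salted buffer. MYC will serve as the short-lived control, and I'll stop collecting before the cells begin to die.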